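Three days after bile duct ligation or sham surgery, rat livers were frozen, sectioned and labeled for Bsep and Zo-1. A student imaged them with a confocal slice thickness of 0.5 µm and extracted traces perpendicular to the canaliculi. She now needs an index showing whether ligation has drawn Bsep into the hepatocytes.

Retrieval moves protein from membrane to cytoplasm, so the index should be their ratio. The canalicular center seems the natural numerator, yet a thin plane finds microvilli there only some of the time. This probably explains why center-based indices discriminate weakly. Twin Zo-1 peaks of equal height do locate membrane within the plane.

Hence, exclude the center and total Bsep bilaterally in 0.5 µm bands centered on the peaks (M), the 0.5 µm bands just outside (N), and deeper 1 µm bands (F). Internalization drives M/(N + F) down.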